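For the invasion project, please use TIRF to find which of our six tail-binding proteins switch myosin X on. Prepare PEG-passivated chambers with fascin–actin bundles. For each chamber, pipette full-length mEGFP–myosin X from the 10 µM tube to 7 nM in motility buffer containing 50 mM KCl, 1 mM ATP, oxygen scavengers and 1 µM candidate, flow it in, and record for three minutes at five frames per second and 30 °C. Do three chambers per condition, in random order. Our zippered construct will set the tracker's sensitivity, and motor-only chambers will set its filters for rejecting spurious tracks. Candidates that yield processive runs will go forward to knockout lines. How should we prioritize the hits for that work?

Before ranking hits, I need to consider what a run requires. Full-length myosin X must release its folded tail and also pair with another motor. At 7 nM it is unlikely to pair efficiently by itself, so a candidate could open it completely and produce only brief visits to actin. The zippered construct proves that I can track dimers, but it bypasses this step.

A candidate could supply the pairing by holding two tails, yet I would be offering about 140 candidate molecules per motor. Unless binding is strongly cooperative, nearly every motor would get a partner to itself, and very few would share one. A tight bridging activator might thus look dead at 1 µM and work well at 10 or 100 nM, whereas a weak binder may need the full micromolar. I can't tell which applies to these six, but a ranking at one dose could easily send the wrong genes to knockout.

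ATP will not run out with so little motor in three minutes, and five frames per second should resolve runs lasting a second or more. The filters need more thought, because they assume that nothing real moves in the motor-only chambers. Is that control truly negative, given where the sample was moments earlier? At 10 µM the motor may already be paired, and weak pairing at 7 nM doesn't tell me how quickly existing dimers separate. If even a minority stay together and unfolded, they could walk during my movie. Filters tuned to erase those tracks would then reject real motility in every condition, while an inert candidate could show runs that it never caused.

I will set the filters on chambers without ATP and treat motor alone as a measured baseline, starting every movie at the same interval after a fresh dilution. To allow for bridging, I'll test each candidate at 10 nM, 100 nM and 1 µM. Knockout priority goes to those that most increase dimer-brightness runs per micron of bundle per minute over that baseline in all three chambers. The mere presence of runs will not count as a hit.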